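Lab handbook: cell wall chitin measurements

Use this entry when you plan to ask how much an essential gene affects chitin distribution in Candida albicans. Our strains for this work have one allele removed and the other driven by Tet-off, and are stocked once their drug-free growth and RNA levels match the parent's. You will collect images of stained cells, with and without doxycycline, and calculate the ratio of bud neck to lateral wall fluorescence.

1. Stain the wild-type parent alongside, in both conditions. Stocking checks can pass a partly defective strain, and comparing it only with itself then underestimates the gene's effect. This is known from ARF2 alone, so test each new gene.
2. Include the conditional strain with the gene reintegrated under its own promoter and terminator, using 1 kb of each flank. Rescue ties a defect to the gene.
3. Choose a dose that reduces the RNA while mostly preserving growth, to avoid imaging arrested cells. For ARF2, 0.005 μg/ml doxycycline works, but confirm both points in yours.
4. Plate untreated cells at 42°C, on Congo red and on calcofluor white. These can reveal hidden growth defects, although you still need the images.
5. Inspect untreated ratios first, because some traits are spared. Accept them as the control if they closely match the parent's.
6. If they differ without rescue, verify the strain and constructs, since the cause may lie elsewhere. With rescue, count the difference toward the gene's role and report untreated and repressed ratios against wild type.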